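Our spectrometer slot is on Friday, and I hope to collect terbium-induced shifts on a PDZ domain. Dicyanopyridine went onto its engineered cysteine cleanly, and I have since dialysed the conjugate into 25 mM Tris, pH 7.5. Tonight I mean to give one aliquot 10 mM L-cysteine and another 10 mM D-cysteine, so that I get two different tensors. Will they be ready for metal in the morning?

Probably neither will be. This condensation is far slower than its cyanopyridine relatives, and your dialysis removed the salt it needs. Restoring salt alone would likely convert just one nitrile overnight. Give each aliquot **both 300 mM NaCl and 0.5 M of its cysteine isomer**, with 50 µM protein, 50 mM Tris-HCl and 10 mM TCEP. Adjust to pH 7.5 and allow 30 minutes at 25 °C. Confirm that each conjugate has gained 208 Da, showing two additions, before you go back to low-salt buffer and add terbium.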